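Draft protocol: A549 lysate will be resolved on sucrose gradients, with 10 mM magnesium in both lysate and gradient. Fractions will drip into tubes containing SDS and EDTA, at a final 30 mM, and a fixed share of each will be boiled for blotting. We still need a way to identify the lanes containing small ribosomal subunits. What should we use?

Comments: A disruptive reagent appears alongside a separation, a pairing that can cost a complex its weaker members. The enzyme formate hydrogenlyase loses a loose subunit during purification under hydrogen, possibly because the gas weakens its contact. Similarly, EDTA added before a gradient strips RPS10, leaving it at the top, so that only rRNA reliably locates the subunits.

That error requires separation after release. Here the EDTA arrives once the fractions are in their tubes, so RPS10 stays in the fraction to which its ribosome carried it. The usual marker will do.

1. Collect and boil as drafted.
2. Blot for RPS10.
3. Match its bands to the 40S, 80S and polysome absorbance peaks.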